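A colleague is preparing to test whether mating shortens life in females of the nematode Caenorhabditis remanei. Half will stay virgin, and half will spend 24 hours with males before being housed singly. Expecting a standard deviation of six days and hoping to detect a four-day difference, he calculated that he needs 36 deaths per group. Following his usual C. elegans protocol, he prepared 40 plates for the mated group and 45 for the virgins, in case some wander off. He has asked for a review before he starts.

Divide the required deaths by a retention of about 0.40 until you have a measured figure for this species. The draft allows for the small losses of self-fertile hermaphrodites, but these females make no sperm.

In spermless C. elegans fog-2 females, over half of the virgins can be lost to vulval rupture, in which the intestine comes out through the vulva. Very few dry out on the plate wall. Brief mating nearly abolishes rupture, but it supplies enough sperm for reproduction to outlast reliable egg laying, and about half then die with larvae hatching inside them. If C. remanei behaves similarly, the prepared plates will yield fewer than 20 age-related deaths per group.

I recommend these steps.

1. Keep the target. The formula 16 × (standard deviation / difference)² correctly gives 36 deaths for 80% power at two-sided 5% significance.
2. Enroll 36/0.40 = 90 females per group, or 110 using a cautious retention of 0.33.
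3. Allow separately for failed matings. If you provisionally expect seven in ten to succeed, pair about 130 females to obtain 90 that produce offspring.
4. Write down what counts as rupture, and log the day and cause of every loss.
5. Run a pilot until its last animal dies, since stopping early could miss late ruptures, and revise the numbers.
6. Tabulate exclusions by cause and group. Equal totals could conceal the removal of quite different animals.
7. Describe lifespan as conditional on escaping rupture and hatching. Because censoring may be biased too, repeat the comparison with both events counted as deaths.

The pilot is especially important here. Evidence for these rates is thin, laboratories report mixed results even in C. elegans, and another species may lose animals in different proportions.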